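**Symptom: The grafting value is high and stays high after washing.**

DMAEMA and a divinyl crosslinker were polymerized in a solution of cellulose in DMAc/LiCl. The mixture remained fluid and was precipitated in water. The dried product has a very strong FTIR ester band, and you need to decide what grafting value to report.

Most people first try longer washing or Soxhlet extraction. Neither dissolves crosslinked PDMAEMA microgel, which becomes enclosed in cellulose when water is added and can supply most of the ester signal.

**Remedy:** Start again with unprecipitated mixture, where the particles, roughly 30 µm wide, can still be spun out.

1. Save a portion for comparison. Dilute the remainder fivefold with DMAc/LiCl (about 6.6 wt% LiCl), excluding water.
2. Spin at about 1,450 × g for 10 minutes, then pass the supernatant through a 10–16 µm sinter.
3. Precipitate the filtrate and saved portion separately in water.
4. Soak both solids and the pellet for five days, renewing the water every two days, and vacuum-dry.
5. Report I(1724 cm⁻¹)/I(897 cm⁻¹) for the filtrate's solid as a relative index, with the microgel mass alongside.

**Verification:** The pellet should lack the 897 cm⁻¹ band, or cellulose has been lost. The saved portion may read ten times higher or more, but measure your own difference. Residual ester does not prove bonding, and fully gelled batches cannot be treated this way.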